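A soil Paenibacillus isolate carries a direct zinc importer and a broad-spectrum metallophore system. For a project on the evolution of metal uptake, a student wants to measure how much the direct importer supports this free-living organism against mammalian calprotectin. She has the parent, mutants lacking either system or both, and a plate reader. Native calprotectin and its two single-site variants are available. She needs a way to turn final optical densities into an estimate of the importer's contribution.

Begin with what sets a reading. After blank subtraction, density reflects a strain's ordinary yield multiplied by the fraction it retains under treatment. That fraction is R = (density with protein)/(density without).

The parent obtains zinc through both routes, whereas the importer mutant relies on the metallophore. The proportional loss, D = 1 − R(mutant)/R(parent), therefore measures how far the metallophore fails to compensate. Anything that weakens the metallophore route can raise D without any change in the importer.

Now consider what the protein leaves in solution. Native calprotectin binds zinc at one site and zinc, manganese or ferrous iron at the other. Removing the second site halves zinc capacity, but also frees metals that may interfere with a broad-spectrum metallophore. D can thus be substantial with the zinc-only variant and near zero with native protein. Since D belongs to a particular metal environment, the student must measure it with native calprotectin.

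The rest of the procedure follows.

1. Because the medium also supplies metals, she fixes its composition and avoids excess manganese. She can start with 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added manganese and zinc, checking that her isolate grows.
2. Because compensation depends on severity, she spans no inhibition to strong inhibition of the parent and reports D for each protein and dose.
3. Because a zero can conceal overlap, she tests whether the double mutant grows worse than both single mutants.
4. Because equal concentrations of the two variants have equal nominal zinc capacity, she compares them. A defect exclusive to the zinc-only form implicates the freed metals.
5. Because interference predicts a rising D, she titrates manganese and iron separately at fixed zinc and protein.

The interference is inferred from limited staphylococcal evidence, and added metals may harm zinc-starved cells in other ways. Her own comparisons must establish whether the pattern holds in this isolate.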